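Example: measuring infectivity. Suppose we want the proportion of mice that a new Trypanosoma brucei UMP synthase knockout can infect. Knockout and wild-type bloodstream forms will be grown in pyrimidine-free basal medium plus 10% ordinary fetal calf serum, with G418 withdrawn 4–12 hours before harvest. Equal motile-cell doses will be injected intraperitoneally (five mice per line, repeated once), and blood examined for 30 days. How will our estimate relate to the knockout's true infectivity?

My first question is whether the knockout will be starving when it is injected. Without UMP synthase it depends on salvaged pyrimidines, and motility alone doesn't prove that a cell can still divide. However, only the basal medium is pyrimidine-free. Ordinary, undialysed serum supplies salvageable pyrimidines, so this is a low-pyrimidine culture, quite different from one made with dialysed serum. Cells that are multiplying in it to provide the inoculum are evidently meeting their needs. To turn an infectious dose into a failed one, the culture would have to disable nearly all the motile cells, since few competent bloodstream forms are needed to infect a mouse. Somewhat slower growth would more likely delay detection, and 30 days allows ample time for that. I would simply confirm that both lines are growing exponentially at harvest.

Could G418 matter? The knockout is presumably resistant through its selection marker, and withdrawal followed by harvesting and dilution in the mouse leaves negligible exposure. A few hours without selection cannot restore a deleted gene.

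I also wonder about the opposite bias, because prolonged growth on scarce pyrimidines could select for better scavengers and increase infectivity. That needs many generations and is much less of a concern for a newly made line, so I would use early-passage cells and record their culture history.

I therefore expect the observed proportion to be a fair estimate of this knockout's infectivity at that dose, by that route and in that mouse strain, without a substantial bias from the medium. If wild type infects and the knockout doesn't, the missing enzyme is the likeliest explanation. The main limit is precision: with ten mice, no infections would still be compatible with a true proportion up to about 30%, and ten infections with one as low as about 70%.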